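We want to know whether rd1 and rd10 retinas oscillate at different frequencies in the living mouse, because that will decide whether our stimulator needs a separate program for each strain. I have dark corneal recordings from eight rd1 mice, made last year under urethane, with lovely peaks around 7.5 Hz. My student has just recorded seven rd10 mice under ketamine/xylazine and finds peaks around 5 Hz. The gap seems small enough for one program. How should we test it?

Record a new rd1 group under ketamine/xylazine before running any test. At present strain and anaesthetic change together, and no statistical adjustment can separate them. Urethane slows rd1 oscillations to about 7-8 Hz and makes the peak unusually sharp. With ketamine/xylazine, expect 10-15 Hz, in line with isolated retina, and a width near 5 Hz. Your strains may therefore differ twofold or more.

Give 87.5 mg/kg ketamine with 10 mg/kg xylazine intraperitoneally, adding 10% ketamine doses before the hour is up. Leave out benzodiazepines, and match your student's recording settings.

For both strains, filter five-second epochs at 1-45 Hz, reject artefacts and average the spectra per eye. Fit an aperiodic background plus Gaussians to log power, then compare the fitted centres with the mouse as the unit. Check that the rd10 peak does not track breathing.

Support for the urethane effect comes from few animals, but your old and new rd1 groups will give you a rough check. Keep both programs adjustable, since awake frequencies could differ.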